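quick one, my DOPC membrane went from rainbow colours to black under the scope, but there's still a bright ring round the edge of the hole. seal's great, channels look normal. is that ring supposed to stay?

Yes, the ring should stay. It's the annulus, or Plateau-Gibbs border, a thicker rim of solvent and lipid that joins the bilayer to the edge of the hole. It looks bright because it's thick enough to reflect light, whereas the centre goes black as it thins to a bilayer.

With a great seal and normal channels, you have a healthy membrane, so carry on recording. It's handy to note the capacitance now as a benchmark for this cup. If a later membrane has a much wider ring and lower capacitance, just paint with less lipid solution.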